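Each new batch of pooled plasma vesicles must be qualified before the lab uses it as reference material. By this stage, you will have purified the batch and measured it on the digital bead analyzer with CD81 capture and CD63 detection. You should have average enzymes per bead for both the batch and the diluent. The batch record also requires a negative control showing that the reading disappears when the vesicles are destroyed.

The usual choice is detergent, but 15% Tween-20 can almost triple this reading, probably because the resulting fragments retain both markers.

1. Prepare two identical, detergent-free aliquots so that only disruption differs.
2. Sonicate one for about 20 minutes, since short treatments can leave the markers together.
3. Cool it throughout to protect the proteins.
4. Assay equal inputs and record (sonicated − diluent)/(untreated − diluent). This removes background and should be near zero.
5. Verify the duration with a time course on first use, because evidence is sparse and sonicators vary.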